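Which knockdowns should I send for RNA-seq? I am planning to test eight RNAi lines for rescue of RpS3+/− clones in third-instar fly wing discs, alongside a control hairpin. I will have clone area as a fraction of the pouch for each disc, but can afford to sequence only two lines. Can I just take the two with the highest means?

Best answer: You could end up sequencing your two most female-rich samples. Minute clones fill less of the pouch in males, so a surplus of females mimics rescue. For each line and the control, sex about 15 larvae of each sex from the same vial, using one heat-shock batch. Score border apoptosis too, since area can miss protection from death. If male and female coverage agree and the effects hold in both, rank the pooled means. If they differ, try ranking against same-sex controls first, and sequence the lines whose rescue survives that comparison.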